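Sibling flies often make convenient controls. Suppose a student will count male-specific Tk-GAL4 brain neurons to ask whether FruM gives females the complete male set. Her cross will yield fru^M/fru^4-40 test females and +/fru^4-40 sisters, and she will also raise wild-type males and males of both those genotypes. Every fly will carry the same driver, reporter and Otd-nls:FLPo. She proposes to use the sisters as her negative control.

The sisters carry no male-splicing allele. They therefore make no FruM and lack these labeled cells, just as wild-type females do. A wild-type fru allele causes trouble when it sits opposite fru^M in a test female, where the labeled set is incomplete for unknown reasons. Here the test females already carry fru^M over the deficiency, which gives the full set. The recombinase also lies outside the locus, unlike fru^FLP, which limited evidence marks as hypomorphic. The student should use the sisters and count as planned.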